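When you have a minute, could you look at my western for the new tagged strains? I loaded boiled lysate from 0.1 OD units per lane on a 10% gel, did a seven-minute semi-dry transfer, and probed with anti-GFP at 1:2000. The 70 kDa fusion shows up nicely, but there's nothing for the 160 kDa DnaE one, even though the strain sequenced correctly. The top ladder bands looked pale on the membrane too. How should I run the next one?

Most likely the 160 kDa fusion stayed in the gel. Seven minutes of semi-dry transfer is often too short for large proteins, and the pale upper ladder bands point the same way. DnaE is also scarce, so I'd improve the transfer and load more. The 70 kDa band shows that your antibody and detection work.

For the next run:

- Use a 7.5% gel or a 4 to 15% gradient, so the protein leaves the gel more easily.
- Load 0.2 and 0.5 OD units of the DnaE strain, alongside the untagged parent at the higher amount and the 70 kDa strain as a positive control.
- Prepare fresh lysate with protease inhibitors and heat it in sample buffer at 70°C for 10 minutes, as hard boiling can aggregate large proteins. Shear it if it is viscous.
- Wet transfer to methanol-activated 0.45 µm PVDF in Tris-glycine with 10% methanol and 0.02 to 0.05% SDS. Use 30 V overnight at 4°C, or 100 V for 90 minutes with cooling. If you only have the rapid semi-dry unit, use its high molecular weight program and extend it to 10 to 15 minutes, within the manufacturer's limits.
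- Keep the antibody at 1:2000, incubate overnight at 4°C, and use a sensitive substrate. Leave an empty lane beside the positive control and cover its band for long exposures.

Before blocking, stain the membrane with Ponceau and the spent gel with Coomassie. If you still have the old gel, stain that now, since strong upper bands left behind would support poor transfer.

If large proteins transfer well and the band is still missing, low abundance is the next suspect, so enrich the fusion from 10 to 20 OD units with anti-GFP beads. A band near 27 kDa or a series of smaller bands absent from the parent would suggest cleavage, in which case try TCA precipitation at harvest. I wouldn't rebuild the strain on the evidence of this blot.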